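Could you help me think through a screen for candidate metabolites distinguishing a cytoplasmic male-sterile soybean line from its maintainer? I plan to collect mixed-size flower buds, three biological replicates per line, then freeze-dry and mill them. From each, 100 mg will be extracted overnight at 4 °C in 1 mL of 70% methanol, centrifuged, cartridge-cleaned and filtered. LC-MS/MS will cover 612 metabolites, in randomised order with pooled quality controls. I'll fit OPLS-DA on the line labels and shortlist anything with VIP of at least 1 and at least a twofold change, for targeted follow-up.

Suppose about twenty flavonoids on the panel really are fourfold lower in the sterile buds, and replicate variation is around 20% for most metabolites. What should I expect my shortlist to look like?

With 612 variables and six samples, OPLS-DA will separate your lines almost whatever the biology, and would do so with shuffled labels too. The score plot therefore carries little evidence, and VIP of at least 1 would, on its own, admit very roughly two hundred unchanged metabolites. But to reach your shortlist, those must also show a twofold change, which is calculated from the measurements and is unaffected by overfitting.

At 20% variation with three replicates per line, the standard error of the natural-log ratio is about 0.20 × √(2/3), or 0.16. A twofold change is 0.69 on that scale, a little over four standard errors from zero. With roughly log-normal errors, an unchanged metabolite gets that far about twice in 100,000 tries. Across some 590 of them, you would expect far less than one false entry. The noisier minority will do somewhat worse: at 40% variation, roughly 3% would pass, so fifty such peaks might add one or two.

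The real differences are comfortably on the other side of the threshold. A fourfold drop is 1.39 in log units, about four standard errors beyond your cutoff, so these flavonoids will mostly appear around three to five and a half times lower. They will also track the line labels closely, giving VIP values well above 1 with the usual unit-variance scaling.

Expect a shortlist containing all or nearly all of the twenty flavonoids, lower in the sterile buds, together with any other metabolites that truly differ by around twofold or more, and at most a few strays from weak, noisy peaks. The fold-change filter will do most of the selecting, and the result should be a sound list for targeted follow-up.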